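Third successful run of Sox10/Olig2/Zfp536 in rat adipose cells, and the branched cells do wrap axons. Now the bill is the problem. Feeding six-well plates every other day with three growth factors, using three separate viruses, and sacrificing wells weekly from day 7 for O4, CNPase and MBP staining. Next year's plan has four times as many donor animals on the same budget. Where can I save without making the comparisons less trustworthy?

Cut culture area and time points first, and keep the donors, since they are your real replicates.

- Move to 24-well plates for about a fifth of the medium, or 96-well plates for staining, at the same cells per square centimetre.
- Stain only at about four and six weeks, since converted cells rarely appear before three. Count branched cells positive for myelin-associated glycoprotein (MAG), which appears early in this conversion. Drop CNPase and MBP, already detectable in the starting cells, and keep O4 for spot checks, since Sox10 induces it without full conversion.
- Buy growth factors in bulk, freeze single-use aliquots with carrier protein, and test half-volume feeds.
- Make one large, titred batch of each virus. A single polycistronic vector changes factor ratios and needs revalidating.

Compare the old and cheaper protocols side by side on two or three donors before switching, checking that MAG stays low with control vector and Sox10 alone. Keep each donor's control vector wells, and freeze early-passage cells so donors can run in balanced batches.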